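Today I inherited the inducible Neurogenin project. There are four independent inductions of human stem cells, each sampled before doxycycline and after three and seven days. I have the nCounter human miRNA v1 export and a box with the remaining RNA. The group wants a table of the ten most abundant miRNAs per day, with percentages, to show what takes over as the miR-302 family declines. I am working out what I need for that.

Sorting the export only ranks what the probes detected. My biological guess for the successor is miR-124, and this kit can miss it even when it makes up most of the pool. In that case I would name the wrong winner and overstate everything else severalfold. So miR-124 goes on a qPCR plate, along with any other expected miRNA that looks blank in the unfiltered data.

To get from Cq to counts, I need at least two anchors that read well on both platforms. They can change over time, but miR-302a may be too low by day 7, so I'll check before choosing. I'll also confirm that their fold changes agree across platforms.

For each induction and day, I'll take the positive-control-normalized anchor count times 2^(Cq anchor − Cq miR-124). Coming up three cycles earlier would mean eight times the anchor's count. If the panel did miss it, the mean across anchors goes into the table, flagged as qPCR-derived, and I redo all totals and percentages.

Without synthetic standards these remain rough, so I'll show the anchors' spread and see whether each gives the same ranking.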